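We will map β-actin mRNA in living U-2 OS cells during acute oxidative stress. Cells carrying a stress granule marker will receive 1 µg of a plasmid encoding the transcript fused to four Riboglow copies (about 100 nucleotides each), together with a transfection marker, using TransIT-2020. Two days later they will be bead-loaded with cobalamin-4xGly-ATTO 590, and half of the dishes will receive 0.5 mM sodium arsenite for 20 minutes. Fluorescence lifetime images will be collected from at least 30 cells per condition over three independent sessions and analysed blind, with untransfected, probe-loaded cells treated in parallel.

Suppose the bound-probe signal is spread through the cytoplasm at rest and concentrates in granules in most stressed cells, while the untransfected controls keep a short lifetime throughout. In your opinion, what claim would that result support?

Riboglow relies on cobalamin quenching an attached fluorophore until an RNA aptamer binds it, increasing both brightness and lifetime. It was developed for tagged RNAs in adherent mammalian cells. It needs cells that tolerate bead loading, a target accessible to cytosolic probe, and a transcript abundant enough to detect and long enough to carry the tags. Flat, firmly attached U-2 OS cells expressing β-actin mRNA meet these requirements well.

The main question is whether the reporter behaves like the native transcript. Four tags add about 400 nucleotides to a message of roughly 1,800, and longer RNAs tend to enter granules more readily. Plasmid expression could also saturate binding proteins or provoke granules itself. To overturn the reading, however, these effects would have to create recruitment that otherwise does not occur. Arsenite inhibits translation initiation and releases mRNAs from polysomes, allowing a broad range of them, including some native β-actin mRNA, to enter granules. A length increase of roughly a quarter may alter the fraction recruited but is unlikely to create the response. The diffuse resting signal also argues against constitutive aggregation.

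Alternatively, free probe might acquire a longer lifetime inside granules or through arsenite-induced chemical changes. Either effect should also appear in stressed, untransfected cells, which form granules too. Their consistently short lifetime makes this explanation unlikely, and simple accumulation of probe would raise intensity without lengthening lifetime.

The result would support the claim that tagged β-actin mRNA redistributes from the cytoplasm into marker-positive stress granules in most living U-2 OS cells within 20 minutes of arsenite exposure, and that Riboglow lifetime imaging detects this movement. That is a reasonable qualitative guide to the native transcript, although it does not measure the fraction of endogenous molecules recruited or imply that recruitment is selective for β-actin.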